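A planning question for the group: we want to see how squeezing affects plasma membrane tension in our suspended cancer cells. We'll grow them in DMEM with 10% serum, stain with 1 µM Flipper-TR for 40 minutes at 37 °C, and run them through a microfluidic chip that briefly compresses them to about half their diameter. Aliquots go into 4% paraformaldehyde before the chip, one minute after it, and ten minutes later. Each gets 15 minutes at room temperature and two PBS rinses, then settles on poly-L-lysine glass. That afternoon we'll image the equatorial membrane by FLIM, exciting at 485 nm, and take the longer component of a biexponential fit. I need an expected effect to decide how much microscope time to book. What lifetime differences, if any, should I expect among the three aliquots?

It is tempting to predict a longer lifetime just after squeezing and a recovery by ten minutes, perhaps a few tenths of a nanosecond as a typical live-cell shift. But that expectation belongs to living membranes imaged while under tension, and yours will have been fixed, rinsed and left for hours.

The forecast therefore depends on whether the cells are still perturbed when the fixative reaches them, and whether fixation keeps any of that difference. Treating the aliquots alike cancels a shared offset, but settles neither point. Paraformaldehyde crosslinks proteins and leaves most lipids mobile, which makes loss of the signal conceivable without showing that it occurs.

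No argument from your protocol could supply the answer, which had to be measured and so far rests on limited evidence. Cells stained alive and fixed about a minute after a squeeze can still read clearly higher, while those left another ten minutes return to about their resting value. Crosslinked proteins may help to hold the lipid packing, but that explanation is untested.

Expect your one-minute aliquot to exceed the untreated one by several tenths of a nanosecond, with the last aliquot close to baseline. The size and recovery time may vary with the cell line. Book the afternoon and measure around twenty cells per aliquot, keeping the wait after fixation similar. Add an identically fixed pair in full-strength and half-strength PBS, where a higher reading in the swollen cells will confirm that differences survive in your hands. Report relative lifetime changes consistent with altered tension, since live calibrations won't give absolute tension in fixed cells.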